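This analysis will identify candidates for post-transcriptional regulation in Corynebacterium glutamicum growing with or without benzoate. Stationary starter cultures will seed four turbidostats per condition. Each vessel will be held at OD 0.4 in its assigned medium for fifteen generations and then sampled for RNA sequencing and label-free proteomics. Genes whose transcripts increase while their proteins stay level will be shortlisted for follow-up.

The usual first step is to compare RNA and protein log fold changes directly, and that is appropriate here. It misleads within a couple of doublings of stationary phase, when controls may retain treatment-responsive proteins induced in their own starter culture. Fifteen generations dilute such material more than 30,000-fold, so no inheritance correction is needed.

We will test the difference between the two log fold changes for each gene, controlling the false discovery rate at 5%. Induced transcripts with significantly smaller, precisely measured protein responses will proceed to translation and turnover assays.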